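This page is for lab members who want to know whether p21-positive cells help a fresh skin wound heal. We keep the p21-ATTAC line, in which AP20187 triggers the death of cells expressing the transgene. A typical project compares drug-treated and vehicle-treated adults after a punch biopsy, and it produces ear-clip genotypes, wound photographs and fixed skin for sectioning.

Use homozygous mice, and treat them shortly before wounding.

1. Type breeders with an assay that distinguishes the inserted from the empty locus, because presence-or-absence PCR cannot count copies.
2. Pair homozygotes to supply both groups. One copy probably makes too little caspase for a single dose to work.
3. Give 2 mg/kg AP20187 or vehicle just before the biopsy. Stored mRNA yields p21 protein from about 90 minutes, so waiting days for senescence misses the window.
4. Treat wild-type mice too, to expose effects of the drug itself.
5. Compare wound areas on days 1–3, each divided by its day 0 area, since the cells contribute most then.
6. Stain for p21 protein at 24 hours. Score dermis separately, because surviving keratinocytes can mask depletion.

A null result in heterozygotes without verified depletion is inconclusive, so repeat the regimen in homozygotes before altering it. The dosage evidence is thin and findings vary among labs. Let your own depletion counts decide whether a genotype is adequate.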